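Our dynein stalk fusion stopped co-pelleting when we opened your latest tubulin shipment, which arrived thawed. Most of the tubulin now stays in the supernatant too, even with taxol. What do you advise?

The tubulin has most likely denatured in transit, so I'd stop using that shipment and have it replaced. Tubulin in solution loses activity within hours of thawing, and neither taxol nor refreezing will restore it. Your stalk fusion is probably fine and simply has too few microtubules to pellet with.

Send customer support the order and lot numbers, the delivery date, and any photographs of the packaging and gel, and request a replacement on dry ice. Lyophilized tubulin, if available, tolerates shipping delays better.

To rule out a polymerization problem, test it beside an older lot if you have one. Incubate at 2 to 5 mg/mL in BRB80 with 1 mM fresh GTP at 37°C for 30 minutes, adding taxol stepwise to roughly equimolar. Spin at 100,000 g for 10 minutes at 25°C. If only the new lot stays soluble, the shipment is responsible. If both do, replace the taxol and buffer, and check that the rotor isn't cold.

If you can't wait, clarify the tubulin with a cold spin, polymerize the supernatant, and collect any surviving microtubules through a warm glycerol cushion containing taxol. Remeasure their concentration and use them only for a qualitative test. For affinity measurements, borrow good tubulin or wait for the replacement, and store that at minus 80°C in single-use aliquots.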